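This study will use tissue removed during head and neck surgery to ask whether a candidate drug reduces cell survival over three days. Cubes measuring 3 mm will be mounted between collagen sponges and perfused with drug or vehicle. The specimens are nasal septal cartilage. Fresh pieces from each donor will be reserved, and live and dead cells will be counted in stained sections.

The mount was reviewed because cell escape could distort survival estimates. That occurs with tonsil and lymph node, whose lymphocytes wash out of sponge-mounted pieces and which should be embedded in 0.5% agarose. These specimens are cartilage, where chondrocytes are enclosed in dense matrix, so the collagen sponges will be used as planned. We will calculate viability as live cells divided by all cells counted, normalize it to each donor's fresh value, and report the paired difference between drug and vehicle with a confidence interval.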